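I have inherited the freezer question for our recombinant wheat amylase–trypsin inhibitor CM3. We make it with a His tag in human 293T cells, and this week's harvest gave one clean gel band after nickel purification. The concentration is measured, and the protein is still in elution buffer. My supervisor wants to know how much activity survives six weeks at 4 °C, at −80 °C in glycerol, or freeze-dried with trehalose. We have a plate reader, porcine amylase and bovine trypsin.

First I need something that fresh protein actually inhibits. The name suggests the enzymes on our shelf, but CM3 from human cells can lack both activities, as can 0.19, CM1 and CM3 from Pichia. Missing tetramer partners, tags, glycosylation or folding might explain it. I could wait six weeks and end up dividing zero by zero.

The best-supported target for this subunit from this host is α-glucosidase, so I will order that. The evidence is thin, which means piloting these conventional conditions before storing anything.

1. I will exchange the protein into phosphate buffer. Imidazole, Tris, glycerol and trehalose can interfere, so stored samples will need exchanging and their concentrations remeasuring too.
2. I will prepare yeast α-glucosidase at about 0.1 U/mL in 100 mM phosphate, pH 6.8, adjusting for linear rates.
3. I will preincubate 50 µL with 50 µL of each CM3 dilution for 10–15 minutes at 37 °C.
4. I will add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and follow 405 nm for 20 minutes. Substrate should stay near or below Km, since excess can hide competitive inhibition.
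5. After subtracting no-enzyme slopes, I will calculate I = 1 − (rate with CM3 / rate with matched buffer).
6. I will start storage only once fresh CM3 inhibits dose-dependently, acarbose inhibits and a mock purification does not. That curve will set my dose range.
7. At six weeks, I will report percent activity remaining as 100 × IC50(fresh) / IC50(stored). If inhibition never reaches half, I will use 100 × I(stored) / I(fresh) at one dose in the roughly proportional range.

If the pilot is flat, I will try another α-glucosidase source before blaming the protein, and examine folding separately by circular dichroism. My report should also say that this assay measures neither IgE binding nor innate immune activity.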